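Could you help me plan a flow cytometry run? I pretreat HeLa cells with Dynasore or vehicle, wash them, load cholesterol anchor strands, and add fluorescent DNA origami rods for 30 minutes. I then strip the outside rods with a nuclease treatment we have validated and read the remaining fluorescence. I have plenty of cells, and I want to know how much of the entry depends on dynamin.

Keep an undigested aliquot of every sample. Pretreatment can reduce attachment even through cholesterol anchors, so expect less signal outside as well as inside. Digested cells alone would make lost binding look like blocked entry.

After background subtraction, take digested fluorescence as internal and undigested minus digested as surface. Divide each by its vehicle value. Entry is probably impaired if the internal ratio is much the lower, while similar ratios could reflect attachment alone. Evidence for this binding loss is narrow, so check your rods at 4 °C before crediting dynamin.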